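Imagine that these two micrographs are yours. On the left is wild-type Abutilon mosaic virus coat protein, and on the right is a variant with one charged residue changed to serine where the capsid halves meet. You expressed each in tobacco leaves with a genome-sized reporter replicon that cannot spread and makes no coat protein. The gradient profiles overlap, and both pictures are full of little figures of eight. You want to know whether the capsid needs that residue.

It is tempting to say no. But a protein that had entirely lost its geminate interface could give you that picture. Given full-length DNA, it can still make two separate isometric shells that sit side by side. We call these doubles. We think shared DNA ties them together, though that is inferred. And the gradient? It mostly tells you how much protein there is relative to DNA, so doubles turn up where you expect geminates.

So look at the place where the lobes touch. This is the thing to remember from today. In a real geminate, each half lacks a pentamer and the halves fuse, giving a straight line right across the particle. In a double, you see two rounded edges and no such line. Only the first kind counts.

Here is how you do it. Prepare both proteins identically, because doubles seem to fall apart easily. Use your expressed wild type as the control, since it makes doubles too, whereas a natural infection gives almost all geminates. Settle your criteria on its images, then have someone hide the labels. Count geminates, G, doubles, D, and singles, I, and keep a separate column for the uncertain ones. Report G/(G + D + I) and also G/(G + D). If you find no geminates in n particles, your 95% upper limit is about 3/n.

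Where you cannot read the junctions, compare class averages with a known geminate structure. These particles tend to lie flat in stain, so a three-dimensional answer may take cryo-EM. Then repeat with half-length DNA. For a begomovirus like this one, getting only singles while the control makes geminates suggests a defect. Those checks matter, because the mutant evidence is thin and the counting scheme has not been validated.

Now you can answer the question. Geminates at wild-type frequency mean that the change is tolerated. Only doubles and singles, when wild type makes geminates, mean that you have broken the interface.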